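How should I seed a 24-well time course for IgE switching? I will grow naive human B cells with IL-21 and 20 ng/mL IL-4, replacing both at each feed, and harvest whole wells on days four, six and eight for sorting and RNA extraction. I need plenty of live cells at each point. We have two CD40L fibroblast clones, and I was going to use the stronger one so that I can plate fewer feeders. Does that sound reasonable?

I would take the weaker clone and plate it generously. Feeder number and CD40L per cell are not interchangeable. In IL-21 cultures, IL-4 can reduce survival and expansion, especially when each feeder displays a lot of CD40L. All your harvests fall in the period when weak feeders should have the advantage.

Start near four feeders per B cell and check a density on either side, since that ratio comes from 96-well culture. Use 10 ng/mL IL-21 throughout. You need IL-4 for switching, but add it only at seeding and titrate upward from 0.1 ng/mL. Even 1 ng/mL can cost you cells, so keep the lowest dose that gives enough IgE.

Before the full time course, run both clones with and without IL-4 in replicate wells from several donors. Compare live B-cell numbers, viability and IgE between clones separately at each dose. This is worth doing because the ranking has been examined in very few feeder lines. Strong feeders can catch up on IgE secretion around days 11–14, but that is too late for you.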